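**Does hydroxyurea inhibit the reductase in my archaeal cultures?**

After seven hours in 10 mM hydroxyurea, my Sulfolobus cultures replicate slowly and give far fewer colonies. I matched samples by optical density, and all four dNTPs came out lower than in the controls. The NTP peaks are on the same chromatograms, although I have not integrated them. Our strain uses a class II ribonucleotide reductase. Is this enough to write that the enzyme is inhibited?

**Best answer:** No, because dead cells still scatter light after their nucleotides have leaked away. Your treated samples may simply contain fewer intact cells.

Integrate the four NTP peaks and add them up. Then count intact cells with a membrane integrity stain validated for your organism, since failure to form a colony does not prove leakage. If summed NTPs follow those counts, divide each dNTP by that sum, then divide the treated ratio by the untreated ratio. Otherwise, compare dNTPs per intact cell. Show the raw amounts either way.

Your conclusion could reverse. A spared reductase keeps supplying precursors that slow forks cannot use, so dATP, dGTP and dTTP may be two to three times higher relative to NTPs. Even if dCTP halves, that pattern argues against general starvation. Several marked decreases after correction would support restricted supply.

Evidence for this pattern is limited and labs disagree, so test it with shorter, gentler treatments. Record DNA content too, because a pileup in early S phase can alter average pools.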